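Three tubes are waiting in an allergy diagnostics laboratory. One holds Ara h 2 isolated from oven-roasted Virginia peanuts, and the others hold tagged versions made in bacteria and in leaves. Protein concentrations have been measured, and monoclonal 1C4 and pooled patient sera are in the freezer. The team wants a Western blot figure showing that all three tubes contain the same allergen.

Start with what makes a band. Roughly, signal = amount loaded × fraction transferred × recognition by the antibody. A blank lane can arise when any factor approaches zero.

A recombinant control vouches for the peanut lane only if recognition is alike in both. For 1C4, that assumption fails. Folded recombinants are recognized whether reduced or not, whereas recognition of unreduced roasted-peanut protein can be undetectable. Preserving disulfides, however sensible the fold or an ELISA makes it seem, can therefore erase the one band the team needs.

It follows that the samples should be reduced. Combine three volumes of each with one of 4× SDS buffer containing 300 mM DTT, hold at 95 °C for 10 minutes, and load 2 µg. Probe with 1C4 at 1:1,000, expecting a natural doublet near 16–18 kDa and tagged proteins slightly above it.

To separate the factors, run DTT-free portions in distant lanes, check loading with Coomassie, and probe a second membrane with sera at 1:10 and anti-IgE. This also checks an effect that is unexplained and known only qualitatively. Because recognition varies, 1C4 intensities cannot rank the amounts.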